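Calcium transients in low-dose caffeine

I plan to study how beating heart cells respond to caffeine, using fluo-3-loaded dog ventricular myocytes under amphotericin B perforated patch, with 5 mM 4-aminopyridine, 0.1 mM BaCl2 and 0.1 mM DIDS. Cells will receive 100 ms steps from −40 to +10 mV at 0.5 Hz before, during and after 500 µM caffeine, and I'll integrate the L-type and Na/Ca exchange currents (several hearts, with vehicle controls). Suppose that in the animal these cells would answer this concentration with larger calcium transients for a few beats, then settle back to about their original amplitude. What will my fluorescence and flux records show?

Your records should show the same pattern: fluo-3 transients that grow for a few beats, then return to about control amplitude while caffeine is still present. The integrated exchange current will rise with the large transients, while L-type entry will stay similar or dip slightly through stronger calcium-dependent inactivation. Efflux will briefly exceed influx before they rebalance. On washout, expect temporarily smaller transients, reduced efflux and a net calcium gain until control amplitude returns.

Caffeine sensitises ryanodine receptors, so each beat releases a larger fraction of the sarcoplasmic reticulum's calcium. The extra extrusion depletes the store until efflux again matches entry. Since entry has hardly changed, this happens at about the original transient size.

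Could fixed steps give a different response from action potentials? They would have to remove the feedback responsible for recovery, but that feedback runs through release, extrusion and store content, all of which still operate under clamp. The waveform may affect baseline load and the exact number of beats needed to settle, but it is identical throughout and will not change the pattern.

When you calculate fluxes, count one calcium ion per two charges of L-type current and one per charge of exchange current, allowing for the small share removed by other routes. The cumulative loss in caffeine should roughly equal the gain on washout.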